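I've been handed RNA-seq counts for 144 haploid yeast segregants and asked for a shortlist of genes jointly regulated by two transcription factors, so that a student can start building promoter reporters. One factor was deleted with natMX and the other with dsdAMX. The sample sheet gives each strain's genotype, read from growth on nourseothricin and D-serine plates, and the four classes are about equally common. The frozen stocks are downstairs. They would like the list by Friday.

The shortlist will come from an interaction term, and that term depends on the sample sheet. The column I can't take on trust is the D-serine one. That selection depends on nitrogen source and uptake, and its calls can be much less accurate than antibiotic calls.

What would that cost? With balanced alleles and random, symmetric errors at rate e, the interaction is multiplied by about 1 − 2e. One mislabeled strain in ten loses me a fifth of the signal. If miscalls track fitness, I could also send the student after interactions that don't exist. The even class sizes don't reassure me, since strains swapped in both directions leave the totals intact.

So the genotypes come first.

1. I'll plot normalized counts over the deleted region of each factor today. A true deletion should give only background. I'll also look for supposed wild types with no expression, though that only helps if the gene is normally well expressed.
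2. I'll run colony PCR at the dsdAMX locus on all 144 stocks used for the RNA. One flanking primer, one cassette primer and one native-gene primer will give different product sizes for the two alleles. Both parents and a no-template reaction go alongside.
3. Empty lanes get repeated. Strains with two bands get restreaked and checked for ploidy.
4. I'll test natMX by PCR in about 30 strains from all four classes, and extend to everyone if an error is confirmed.
5. I'll tabulate plate against molecular calls, look for clustering by direction, plate and background, and retest conflicts from single colonies.
6. The sheet gets separate plate, molecular and final columns, with unresolved calls left missing. Then I'll recheck segregation, fit the final calls and rank the genes.

The evidence for this marker's error rate is slim, and our plates may prove fine. My table will settle that before anyone orders reporter primers.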